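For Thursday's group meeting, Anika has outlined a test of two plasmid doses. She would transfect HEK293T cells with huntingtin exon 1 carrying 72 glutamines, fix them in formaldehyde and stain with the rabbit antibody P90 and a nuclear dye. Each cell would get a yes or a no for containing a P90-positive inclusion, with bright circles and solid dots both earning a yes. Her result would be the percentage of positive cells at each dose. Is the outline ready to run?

Yes, it is ready. The circles deserve a moment's thought, because they mislead people who ask what lies inside an inclusion. In fixed HEK293T cells overexpressing mutant huntingtin exon 1, P90 draws only the edge of inclusions that another antibody, mouse PHP9, stains throughout. Anyone wanting to call a core empty or closed to antibodies would have to stain with both before interpreting it.

Anika's score does not depend on the core. A cell earns the same yes whether its inclusion looks like a circle or a dot, so filling in the middle would leave that entry unchanged. This holds whatever the unsettled explanation for the dark centers turns out to be.

She should stain both doses together, keep the imaging settings constant and use her usual untransfected cells to set the background. For each dose, she should divide the number of cells with at least one P90-positive inclusion by the number examined and multiply by 100. I recommend running the experiment as outlined, with P90 as the only primary antibody.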